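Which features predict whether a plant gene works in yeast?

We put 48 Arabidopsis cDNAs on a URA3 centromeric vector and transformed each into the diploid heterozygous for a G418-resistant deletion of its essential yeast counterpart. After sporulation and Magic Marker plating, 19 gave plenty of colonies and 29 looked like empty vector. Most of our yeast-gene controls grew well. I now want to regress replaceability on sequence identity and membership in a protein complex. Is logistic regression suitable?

It is, but your 29 zeros are not ready to go into it. Haploid-selection plating can miss roughly a third of real complementation. Background colonies may hide weak rescue, so your model could end up predicting which genes are easy to detect. Good native controls only show that strong rescue is visible, and even native genes sometimes fail on these plates.

Establish the outcome column first.

1. Keep the 19 positives once you have confirmed that their growth depends on the plasmid.
2. Dissect tetrads for all 29 others, each with empty vector and the native gene. Your existing diploids will do. Use nonselective medium and wait about a week for small colonies.
3. Count survivors. Empty vector should give no more than two per tetrad, while rescue gives some tetrads with three or four. Three is enough, because some spores get no plasmid.
4. Replica-plate onto G418, medium lacking uracil, and 5-FOA. A rescued spore, however small, grows on the first two and fails on the last.
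5. Begin with twenty tetrads and continue until you have about fifteen G418-sensitive, Ura+ spores. These wild-type plasmid carriers estimate how many deletion spores had a chance of rescue.

Code a gene as complementing if rescued spores recur, and flag it as partial if they are consistently smaller than those rescued by the native gene. Code a zero only when adequate dissection finds none and the native control rescues. If that control fails in tetrads, or empty-vector deletion spores survive, the gene is unresolved. Keep plating and dissection in separate columns.

The one-third figure rests on little evidence and results differ between labs, so compare those columns to see how much your plates missed. Then fit the regression, remembering that even a sound zero may reflect expression, localization, or codon usage.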